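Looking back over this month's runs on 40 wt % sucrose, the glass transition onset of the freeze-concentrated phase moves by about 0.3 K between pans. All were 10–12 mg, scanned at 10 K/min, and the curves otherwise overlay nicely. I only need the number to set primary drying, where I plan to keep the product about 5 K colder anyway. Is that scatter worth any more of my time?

No. A spread of 0.3 K is normal repeatability for a glass transition onset, and it is tiny beside your 5 K margin. Small differences in pan contact and tangent placement easily account for it, and the overlaying curves tell you that the samples are behaving alike. Take the mean, note the scan rate and that it is an onset value, and move on.

Your time is better spent on the drying run itself:

1. Base the target on the right number. Sucrose Tg′ is usually quoted at about −32 to −34 °C as a midpoint, with the onset slightly lower and collapse near −32 °C. That puts your product target at roughly −38 to −40 °C.

2. Apply the margin to the product temperature. Sublimation keeps the product colder than the shelf, so a shelf at around −30 °C and a chamber at 40 to 50 mTorr is a reasonable start, adjusted from the probe readings. Ice at −40 °C has a vapour pressure of only about 97 mTorr, so the chamber must stay well below that.

3. Put thermocouples at the bottom centre of both edge and middle vials. Edge vials run warmer and are the first to collapse.

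4. Keep the fill shallow, ideally 1 cm or less. If you are drying at the full 40 wt %, the dense cake will resist vapour flow, and the product will creep warmer as the dry layer thickens.

5. Wait for the Pirani reading to converge with the capacitance manometer, if you have both, before ramping to secondary drying at about 0.1 to 0.2 K/min.

If the cycle proves too slow, a 2 to 3 K margin is common once you know how warm the edge vials run. Each degree shortens primary drying by roughly 10% or more.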